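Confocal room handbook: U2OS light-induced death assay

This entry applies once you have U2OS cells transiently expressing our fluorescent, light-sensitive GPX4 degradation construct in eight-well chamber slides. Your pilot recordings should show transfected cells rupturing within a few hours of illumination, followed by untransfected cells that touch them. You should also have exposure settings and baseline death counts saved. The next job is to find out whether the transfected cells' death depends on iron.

Most people reach for deferoxamine and, when the transfected cells still die, preincubate for longer. Extra hours do not solve the problem. Deferoxamine penetrates membranes poorly, so with a trigger this fast it can halt spread without protecting the cells where death starts. Follow these steps to avoid a false negative.

1. Make 100 mM 2,2′-bipyridyl by dissolving 15.6 mg in 1 mL of DMSO. This choice matters most, because bipyridyl can reach iron inside cells.
2. Try a 1:1000 dilution, giving 100 µM, on a slide kept dark. Chelation can itself be toxic, so cut the dose or the session length if cells suffer.
3. Give experimental wells 100 µM bipyridyl or 0.1% DMSO before illumination, and do not wash it out. Iron needs to be bound by the time GPX4 falls. Start with a 30–60 minute lead, which has not been optimized.
4. Give another well 100 µM deferoxamine to ask whether spread needs extracellular iron. Support for the chelator difference is limited and other labs' findings vary, so this is also your check that it applies to U2OS.
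5. Pretreat a further well with 3–5 µM ferrostatin-1. Bipyridyl binds several metals, so you need independent evidence of ferroptosis. Late addition may protect only neighbors.
6. Include a well expressing the degron-free construct, which shows how much death the light itself causes.
7. Save a map of transfected cells before illuminating. Their tag will be degraded, and you will be unable to pick them out afterward.
8. Graph percent death over time for transfected cells and neighbors separately, and compare areas under the curves. Whole-well counts disguise blocked spread as incomplete rescue.
9. Verify GPX4 loss in bipyridyl, because a failed trigger would also keep cells alive.

If the controls pass and bipyridyl protects transfected cells, record the result as supporting iron dependence, whatever deferoxamine did.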